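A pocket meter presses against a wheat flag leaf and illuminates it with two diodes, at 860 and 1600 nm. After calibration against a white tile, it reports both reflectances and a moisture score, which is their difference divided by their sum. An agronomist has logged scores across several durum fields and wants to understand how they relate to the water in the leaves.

Begin with the returning light. It depends on absorption by water and dry matter, and on scattering by the tissues it enters first. Turning the leaf over changes those tissues while leaving total water unchanged.

Let the upper face return N at 860 nm and S at 1600 nm, giving I = (N − S)/(N + S). The lower face typically returns N + a and S − b, with a and b positive. Subtracting the scores gives

ΔI = 2(aS + bN)/[(N + S)(N + S + a − b)].

Both numerator terms are positive, so the underside scores wetter despite normalization. A full spectrum would point the other way, since the upper face reflects less where water absorbs strongly, near 1400 and 1900 nm. Thus b probably represents structure or composition, although that is an inference.

Because a can shrink under drought, ΔI is no fixed constant. Measure it by flipping leaves in every field, test whether it varies with watering, and compare fields on one face only. With a full spectrometer, you could instead invert PROSPECT for water thickness, which seems unaffected by orientation.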